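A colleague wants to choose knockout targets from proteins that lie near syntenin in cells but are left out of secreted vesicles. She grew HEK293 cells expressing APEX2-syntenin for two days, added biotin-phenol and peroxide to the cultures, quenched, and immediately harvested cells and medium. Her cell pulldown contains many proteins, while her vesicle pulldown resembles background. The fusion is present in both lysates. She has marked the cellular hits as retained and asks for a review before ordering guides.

Hold the order, because these data do not show retention. Labelling in the dish can tag cells strongly while leaving already secreted vesicles without detectable biotin, even when they carry the enzyme. An exported protein would then look retained. Dilution in the medium is the suggested explanation, and concentrating afterwards does not help.

She should repeat the experiment with vesicles pelleted before labelling. Collect untreated medium, clear it at 300 × g for 10 minutes and 2,000 × g for 20 minutes, concentrate roughly tenfold by ultrafiltration, and precipitate with polymer. Cover the unlysed pellet with 500 µM biotin-phenol for 30 minutes and add H2O2 to 1 mM for one minute. Stop and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide. The cells get their own reaction.

Support for this approach is narrow, so she should confirm vesicle signal above a no-peroxide pellet. An unlabelled pellet should also go through the pulldown to reveal contaminants. Only then can differences between the lists suggest targets.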